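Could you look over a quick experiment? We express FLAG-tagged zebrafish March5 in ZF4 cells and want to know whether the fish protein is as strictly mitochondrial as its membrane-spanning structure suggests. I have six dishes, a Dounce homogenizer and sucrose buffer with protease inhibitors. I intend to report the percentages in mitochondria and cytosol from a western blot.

Those percentages could mislead you. Despite crossing the membrane four times, tagged March5 can detach substantially during fractionation, possibly because the ATPase p97 stays active. Homogenize half your cells on ice with its inhibitor NMS-873 at 10 µM, and half with vehicle. Clear nuclei, then spin at 3,000 × g and 100,000 × g in turn. Divide the final supernatant signal by that of all three fractions combined. If the drug reduces this value, release after lysis is likely. Its independent benefit is unestablished, and fish March5 may behave differently, so image intact cells as well.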